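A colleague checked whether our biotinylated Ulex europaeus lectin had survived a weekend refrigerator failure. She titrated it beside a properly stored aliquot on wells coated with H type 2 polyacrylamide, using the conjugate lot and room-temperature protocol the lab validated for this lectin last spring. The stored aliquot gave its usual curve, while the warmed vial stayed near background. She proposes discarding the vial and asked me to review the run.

Her reading is right, and the design suits the question.

A blank glycan well deserves suspicion when someone is mapping an unknown specificity. A protein may bind a sugar on one carrier and miss it on another, even when coating has been verified. Claiming that it does not recognize the sugar then calls for both polyacrylamide and albumin conjugates, an additional run at 4°C and a check on natural material.

Here, the lectin and conjugate are an already validated pair. The stored aliquot also bound that very coating in the same run, so this lectin can plainly reach the glycan as presented. The carrier cannot explain why one vial works and the other fails. One carrier at the usual temperature is enough, and the review needs only the ordinary checks.

1. Confirm from the plate map that both samples had the same coating, blocking, incubation and detection reagents. That leaves the vial as the only intended difference.
2. Check the dilution arithmetic, making sure that both series started at the same nominal concentration.
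3. Subtract the signal from glycan-free polyacrylamide wells at each lectin concentration, and check that replicate wells agree.
4. Confirm that the stored aliquot meets the assay's acceptance limits. Its familiar curve already indicates that the coating and detection worked.
5. Compare the corrected curves over the whole dilution range. If the records leave room for a pipetting mistake, repeat once with fresh dilutions on the same conjugate.
6. Record that the warmed vial failed the activity check, giving the conjugate lot and assay temperature, and replace it.

Her conclusion concerns the condition of one vial and makes no new claim about which sugars the lectin recognizes. Albumin conjugates, cold incubations and saliva samples would not change the decision. Once the routine checks are complete, she should discard it as proposed.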